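A monocytic suppressor cell from a mouse tumour often yields under 100 picoamps of proton current. At that scale, leak distorts the voltage where the current changes direction. Standard requirements for size and reversal would probably exclude many genuine recordings, so the channel is identified through pH dependence and a reference blocker.

A stretch of DNA carried along by a mobile element can be very short. Searches demanding a longer segment with one genomic match overlook it. Comparing it directly with the flanks of possible parent elements can establish its origin.

Both conventions were fitted to conspicuous examples. Their mistakes fall on one class, whose members need identifying by other evidence.

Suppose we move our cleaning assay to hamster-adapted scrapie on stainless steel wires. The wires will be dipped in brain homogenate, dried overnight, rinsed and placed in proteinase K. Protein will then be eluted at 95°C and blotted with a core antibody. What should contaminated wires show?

The textbook answer, a core shifted down 6–8 kDa, was fitted to free homogenate, and may exclude samples digested in another physical state. Demanding it of wires would resemble demanding ideal reversal or a long DNA match, and could make dirty wires pass as clean.

With a mouse-adapted strain dried on steel beads, resistant prion protein can persist as weaker, unshifted bands. Shielding of cleavage sites is only a proposal. For hamster material on wires, either pattern is possible, so establish which occurs.

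1. Prepare infected and uninfected wires identically.
2. Run both, and both free homogenates, with and without 25 µg/mL enzyme for 30 minutes at 37°C.
3. Require clear undigested signals, a shift in infected homogenate, and clearance of both uninfected samples, titrating if necessary.
4. Record persistent bands from infected wires as resistant wherever they run.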